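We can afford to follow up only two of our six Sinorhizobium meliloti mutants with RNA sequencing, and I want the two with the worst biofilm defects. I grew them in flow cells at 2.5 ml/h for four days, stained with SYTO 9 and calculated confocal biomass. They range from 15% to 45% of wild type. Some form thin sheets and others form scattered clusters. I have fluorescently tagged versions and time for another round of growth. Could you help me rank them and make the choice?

Ranking those percentages could send the wrong mutants for sequencing. Your growth flow may leave unattached cells in the channel, and SYTO 9 counts them whether they are living or dead. A strain reading 30% would really retain only 10% if two thirds of its signal were loose, making it more defective than a firmly attached strain at 15%. That is only an illustration, as the size of this bias is not established. Replicates will not remove it, so use your next round to rank what withstands a flush.

First, find the conditions in extra wild-type channels. Step the flow upwards until nothing drifts and retained biomass reaches a plateau, staying below the point where established structures rip away. Note the duration and the rate in ml/h.

Next, image the fluorescent tag at marked fields for every strain. Flush all channels with complete medium at growth temperature, at that one rate and for that one duration. Do not go easier on the weak strains, because the ranking depends on identical treatment. Revisit the fields and divide final by initial biomass to get each retained fraction.

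Then restore 2.5 ml/h and apply SYTO 9 together with propidium iodide, using detection settings that distinguish them from the tag. Record retained biomass, the membrane-damaged fraction and any filaments, which point to inhibited division. Check that the wild type is still intact, and rank the mutants by retained biomass relative to it, flagging any whose residue is largely damaged.

Before paying for sequencing, verify that your two candidates grow planktonically in the same medium and that complementation restores flush-resistant biofilm. Clusters that left were loosely associated cells, whereas viable ones that stayed indicate reduced biofilm formation. Flushing can also strip fragile biofilm, so if weak attachment or dispersal interests you, weigh the earlier measurements in your choice as well.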